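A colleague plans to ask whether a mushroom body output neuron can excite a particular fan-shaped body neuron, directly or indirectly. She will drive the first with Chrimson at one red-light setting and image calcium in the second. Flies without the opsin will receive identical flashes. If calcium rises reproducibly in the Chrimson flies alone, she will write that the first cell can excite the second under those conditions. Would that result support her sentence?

Using one light setting is common, and its weakness is that the answer may hold only at that setting. This matters when someone dismisses a neuron after a negative result or labels its activation pleasant or unpleasant. In certain mushroom body output neurons, a learning effect can escape detection at one dose and appear at another, and light preference changes direction with brightness.

Her sentence, however, claims only that excitation is possible, and she will write it only if she sees a response. A reproducible rise at one setting demonstrates that. If dimmer or brighter flashes produced nothing, or even suppressed the target, it would still be true that this stimulus excites it. The opsin-free flies address the relevant alternative, that the flash causes the signal through vision or an imaging artifact.

A flat trace would not establish the absence of a connection, but she proposes no such inference. She should give the irradiance, pulse pattern and duration in her methods and carry out the experiment at the single setting as planned.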